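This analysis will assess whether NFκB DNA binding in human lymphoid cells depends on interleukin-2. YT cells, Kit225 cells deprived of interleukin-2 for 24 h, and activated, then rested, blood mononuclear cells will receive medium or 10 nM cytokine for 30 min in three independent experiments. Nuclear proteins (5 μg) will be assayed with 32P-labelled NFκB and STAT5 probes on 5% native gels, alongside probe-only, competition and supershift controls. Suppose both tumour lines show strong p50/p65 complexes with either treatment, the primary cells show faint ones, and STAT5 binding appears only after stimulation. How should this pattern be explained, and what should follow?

Your STAT5 result does much of the interpretive work. Its appearance after stimulation shows that the receptors signal and the extracts contain functional nuclear protein, so unchanged NFκB cannot reasonably be blamed on inactive cytokine.

I did consider lingering interleukin-2 signalling in Kit225 cells. It would have to sustain strong NFκB binding for 24 hours while STAT5 switched off completely. That is unlikely, and would not explain YT cells, which grow without interleukin-2. Strong bands could also hide a modest increase if the probe were limiting, but ample free probe and a shorter exposure will settle that, and the strong unstimulated binding would remain either way.

I would read this as constitutive p50/p65 DNA binding in both tumour lines, independent of acute interleukin-2 signalling, against low basal activity in rested primary cells. It fits deregulated upstream signalling in the lines, although it neither identifies the cause nor excludes later cytokine effects. Next, inhibit IKK or express a nondegradable IκBα, and measure binding, NFκB target transcripts and survival. A parallel JAK3 inhibitor arm, with STAT5 confirming blockade, would test for residual dependence on that pathway. Include TNF or PMA with ionomycin to show that NFκB is inducible in your primary cells.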